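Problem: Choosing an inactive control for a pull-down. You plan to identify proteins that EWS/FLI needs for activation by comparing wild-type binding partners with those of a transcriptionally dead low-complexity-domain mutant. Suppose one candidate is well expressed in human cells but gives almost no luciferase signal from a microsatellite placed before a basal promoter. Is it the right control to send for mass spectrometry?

Cause: A low reading arises when a protein fails to activate that particular construct, and it may still activate others. The mutant DAF is nearly silent on an isolated repeat but equals wild type at the NR0B1 promoter in HEK293-EBNA cells. In A673 sarcoma cells it retains partial activity. If your candidate is similar, you could dismiss important partners because they also bind a supposedly dead control.

Action: Retest it on the isolated repeat alongside about 1.6 kb of native promoter containing that repeat and the start site. Include repeat-free reporters to check that induction depends on the microsatellite. Run wild type, empty vector and an EWS-domain deletion, with comparable protein levels. Divide each firefly/Renilla ratio by the empty-vector ratio to obtain F. One sensible score is (F_mutant − 1)/(F_wild-type − 1), calculated for each reporter, with replicate scatter in the deletion marking the inactive range.

Native-promoter activity disqualifies the candidate as a dead control, although it does not prove normal function. Commit to mass spectrometry only with a control that falls in the inactive range on both reporters.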